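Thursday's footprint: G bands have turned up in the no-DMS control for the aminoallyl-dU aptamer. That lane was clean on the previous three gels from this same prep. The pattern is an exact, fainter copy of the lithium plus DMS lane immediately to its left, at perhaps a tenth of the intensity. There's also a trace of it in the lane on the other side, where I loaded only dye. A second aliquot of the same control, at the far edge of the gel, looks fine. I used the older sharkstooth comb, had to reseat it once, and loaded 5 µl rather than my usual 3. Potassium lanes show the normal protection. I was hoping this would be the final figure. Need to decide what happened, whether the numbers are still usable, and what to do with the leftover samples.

The lithium plus DMS sample almost certainly leaked under the reseated comb, helped by the larger load. The trace in the dye-only lane and the clean distant control clear the prep.

1. I can trust the potassium protection qualitatively, but I won't use this gel for final numbers. The adjacent control is contaminated, and the lithium reference lost material. Normalising within lanes and using the distant control gives provisional values only.

2. I'll rerun the leftovers, with no new chemistry needed, keeping them at −20 °C and reheating at 95 °C for three minutes before loading.

3. I'll use a good comb seated once, test for leaks with dye in alternate wells, and load 3 µl with gaps around the control. If it still leaks, I'll switch to a square-tooth comb.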